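# Continuous ganciclovir removes nearly all of a rarely dividing glial population within two days

In adult male NG2-HSVtk rats, a treatment aimed at dividing cells eliminates a population that rarely divides at rest. Their NG2 glia, the precursors of oligodendrocytes, express a thymidine kinase transgene that converts ganciclovir into a product that mainly kills dividing cells. Continuous infusion of 10 mg/ml ganciclovir into a lateral ventricle at 1 μl/h removes over 99% of hippocampal NG2 glia in two days. After one day, loss is roughly 85% but varies widely, and depletion is stronger on the infused side.

The usual approach is to predict killing from the resting division rate. With under 1% of NG2 glia dividing at rest, that suggests slow, partial depletion. Even a compromise between that estimate and complete ablation leaves far too many predicted survivors under this regimen.

The resting rate describes undisturbed tissue and does not cap how many cells divide once killing begins. NG2 glia divide to replace lost neighbors, and DNA synthesis in the hippocampus rises during infusion, mostly in NG2-positive cells. The likely explanation is that each wave of death pushes survivors into division and makes them vulnerable, although high local drug levels might instead kill them without division. Either way, the resting rate is the wrong basis for the forecast. It remains a reasonable starting point where killing requires division and cell loss does not stimulate more of it.

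The two-day regimen is a workable way to get near-complete ablation, but the damage extends beyond glia. Inflammatory cytokine expression rises within a day, and by day two roughly three quarters of hippocampal neurons are damaged or lost, with wide variation. Infusing 0.5 mg/ml depletes NG2 glia only partly in two days. By seven days it reaches similar depletion to the high dose and also causes neuronal loss.

Similar speed and completeness aren't established for mice, females, other constructs, systemic dosing or regions far from the ventricles. Results also differ between labs, so check the depletion in your own system. Infuse transgenic littermates with ganciclovir or vehicle for two days, then compare NG2 glia density in your target region on the infused side. Count cells positive for both NG2 and the lineage marker Olig2, because pericytes also express NG2.

By default, with continuous high-dose intraventricular infusion in these rats, plan for almost no hippocampal NG2 glia to remain after two days, and for substantial neuronal damage and loss to accompany their removal.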